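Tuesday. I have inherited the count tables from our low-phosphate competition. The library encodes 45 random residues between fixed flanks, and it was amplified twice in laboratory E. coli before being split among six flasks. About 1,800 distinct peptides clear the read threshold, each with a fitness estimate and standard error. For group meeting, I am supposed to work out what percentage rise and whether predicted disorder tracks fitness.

I am tempted to divide by 1,800, but are those separate draws? Amplification could have surrounded a founder with mutants that clear the threshold in all six flasks. A big winning family would inflate my percentage, a losing one would deflate it, and either would overstate my precision. I cannot know the redundancy until I measure it.

First I will plot pairwise Hamming distances, flanks included. Unrelated inserts should differ at about 0.94 × 45, or 42, positions, so near matches mean kinship. I will run single-linkage clustering across cutoffs and choose one on the plateau. Without a plateau, I will inspect alignments and report several cutoffs.

Next I will tabulate family sizes and see where the hits sit. Each family's representative will be its member with the highest 1/SE², since picking the fittest would favor lucky noise. My rate and interval will come from significantly rising representatives out of all families.

The disorder model gets a family random effect, checked against representatives alone. My slide will give both totals and specify detectable families.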